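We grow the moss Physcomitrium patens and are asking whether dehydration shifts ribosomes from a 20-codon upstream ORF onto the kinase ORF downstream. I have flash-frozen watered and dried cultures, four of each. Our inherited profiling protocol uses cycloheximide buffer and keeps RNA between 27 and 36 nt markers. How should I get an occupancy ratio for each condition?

Prepare all eight libraries from roughly 20–38 nt RNA. Cycloheximide does not eliminate vacant-A-site ribosomes, and their 21–25 nt footprints run below your lower marker. Because these can be more common near start codons, your protocol probably lowers the uORF ratio, if only a little. Stress can also induce vacant-site pauses in main ORFs, so the error need not cancel between treatments.

Next, find your two size classes at stop codons, where their 5′ ends should align and their 3′ ends should lie about 8–12 nt apart. Require triplet periodicity of the short class.

Then compare separately normalized profiles over leaders, starts, early codons and stops. Support for leader and stop enrichment comes from just one laboratory, and experience elsewhere varies, so moss needs its own check. Expect short reads to be a minority, although half is possible.

For each culture, divide uORF reads per codon by kinase reads per codon using short, long and pooled footprints. Test dehydration on the pooled ratio. Keep digestion mild enough to collect disomes too, and assess their 50–75 nt fragments on their own.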